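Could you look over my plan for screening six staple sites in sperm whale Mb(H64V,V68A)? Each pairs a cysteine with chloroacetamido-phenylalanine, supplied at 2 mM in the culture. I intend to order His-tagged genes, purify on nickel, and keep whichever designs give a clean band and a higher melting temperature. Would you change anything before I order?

Order the genes without tags. These stapled myoglobins can form dimers and oligomers after tagged nickel purification, so your screen could discard a good site. The evidence is thin and the reason unknown, but myoglobin is easy to purify untagged.

Lyse in 20 mM potassium phosphate, 10 mM NaCl, pH 6.0. Load onto SP Sepharose Fast Flow and run a linear gradient to 500 mM NaCl over 60 minutes at 1 mL/min. Concentrate with a 10 kDa filter, incubate overnight near pH 8.5, and exchange into 50 mM potassium phosphate, pH 7.0. The incubation might finish stapling or encourage dimers, so compare portions with and without it before omitting it.

Expect mostly monomer, though some constructs may contain about a quarter dimer. Look for the 36 Da loss by mass spectrometry, and run a gel too, because a single mass peak does not exclude dimer.

Where oligomers persist, collect the monomer by gel filtration. Then reject the fully stapled designs whose stability or activity falls short.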